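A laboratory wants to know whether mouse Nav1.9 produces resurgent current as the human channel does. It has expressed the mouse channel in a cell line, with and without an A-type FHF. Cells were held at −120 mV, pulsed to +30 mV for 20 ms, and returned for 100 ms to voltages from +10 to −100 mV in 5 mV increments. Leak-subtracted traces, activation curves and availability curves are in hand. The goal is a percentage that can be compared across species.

The right measurement follows from what channels do when the voltage falls. Treat inward current as positive.

1. Channels still open deactivate, producing an immediate, decaying tail, T(t).

2. Channels thought to be blocked while open become unblocked, producing resurgent current, R(t). In human Nav1.9 with A-type FHFs, it peaks near 2 ms and decays with a time constant of about 8 ms at −70 mV.

3. Inactivated channels probably recover and reopen where activation and availability overlap. The resulting slow current, S(t), builds over tens of milliseconds, persists, and requires no FHF.

4. The amplifier records I(t) = T(t) + R(t) + S(t). Wherever S outgrows the early hump, a maximum taken after the tail measures S, even if R is zero.

5. At an early time p, once T is small, I(p) ≈ R(p) + S(p), whereas I(end) ≈ S(end). Subtracting gives R(p) − [S(end) − S(p)]. This understates resurgence by all the intervening slow growth and can even turn negative.

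6. R must therefore be read while both T and S are small. Overlay normalized traces with and without FHF, and fix an interval between the control tail's decay and the slow rise. With human kinetics, starting at 4 ms retains about exp(−2/8), or 80%, of the peak at −70 mV. Begin sooner if the controls allow.

7. To account for expression level, calculate 100 × (largest current in that interval)/(peak transient current), with no late subtraction. The human transient peaks near −30 mV.

8. Test the separation with 1 s repolarizations, during which R should disappear and S remain. Report S separately and compare its voltage dependence with activation(V) × availability(V) × (Erev − V). Use each condition's own curves, because A-type FHFs can shift availability by about +10 mV. Agreement supports a window current without proving it.

These timings describe human channels in HEK293 cells at room temperature with internal fluoride, so let the mouse traces set the final interval.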